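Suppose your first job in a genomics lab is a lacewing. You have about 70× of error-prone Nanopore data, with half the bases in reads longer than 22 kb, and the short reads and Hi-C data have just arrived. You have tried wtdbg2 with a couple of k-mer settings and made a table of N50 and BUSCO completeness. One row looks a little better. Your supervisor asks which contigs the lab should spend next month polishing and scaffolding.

Most of you would point to the better row. But two students can earn nearly the same mark while missing different questions, and assemblies can do that too. In wtdbg2, you can seed with ordinary k-mers or with homopolymer-compressed ones, where each run of a repeated base counts once. They probably find different overlaps, so the assemblies can recover different genes and break in different places. Combined, they can beat either alone.

First, make sure you have one of each: `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`. Try `-L 15000`, lowering that read length cutoff if it leaves too little coverage.

Now comes the step to remember. Run BUSCO the same way on both, and ask which genes each found. Count those complete only in the weaker run and divide by the number searched. That is roughly the most completeness you can gain, and some won't transfer. Align the assemblies too, looking for contigs that cross the other's breaks. If the weaker offers no genes and no joins, drop it.

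Otherwise, give quickmerge the more complete assembly as its query. Begin with `-ml 10000` and an anchor cutoff, `-l`, close to the other assembly's N50.

Judge all three at the same polishing stage, because base errors lower BUSCO scores. You want better completeness and contiguity, a believable size and no appreciable rise in duplicates. Never trust N50 alone, since wrong joins increase it.

Then polish, for instance with three Racon rounds and three short-read Pilon rounds. Purge haplotigs using your own coverage histogram, check for lost or doubled sequence with short-read k-mers, and fix misjoins on the Hi-C map.

The evidence here is narrow, resting on a single aphid, and doesn't cover high-accuracy reads. So run Flye as well. It may win without any merging.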